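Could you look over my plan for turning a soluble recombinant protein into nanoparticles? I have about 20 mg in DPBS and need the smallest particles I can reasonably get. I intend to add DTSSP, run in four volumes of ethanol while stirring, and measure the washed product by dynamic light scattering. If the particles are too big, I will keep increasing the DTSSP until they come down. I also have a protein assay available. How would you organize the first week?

Going straight ahead could leave you with oversized particles and the mistaken conclusion that you still need more crosslinker. DTSSP present during ethanol desolvation can increase particle size as its dose rises. That is not established for proteins in general, so spend the first week finding out how yours responds.

1. Prepare three equal aliquots from the same stock. A reasonable starting point is 1.2 mL each at 3.2 mg/mL in DPBS.
2. Give one no DTSSP, one a low dose and one a high dose.
3. Add 4.8 mL of absolute ethanol to each at 1 mL/min, stirring at 600 rpm at room temperature. Allow the two dosed aliquots the same reaction time, and quench them with Tris.
4. Spin all three at 15,000 × g for 15 minutes at room temperature, and sonicate each pellet into 1 mL of DPBS.
5. Now fix the undosed aliquot by adding DTSSP to 5 mM and stirring for one hour at 4 °C. Quench it with 30 mM Tris-HCl, pH 7.4, for 15 minutes.
6. Spin all three at 20,000 × g for 30 minutes at 4 °C and resuspend each in 1 mL of DPBS. Use identical sonication settings, so that handling does not confuse the comparison.
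7. Measure diameter and protein content. Recovery is the protein mass in the final suspension divided by the starting mass. You need both numbers, because a small diameter is of little use if most of the material has dissolved.

Then let the results choose the recipe. If size stays level or drops as the dose goes up, turn to pH or protein concentration. If the undosed particles dissolve in buffer, try the least DTSSP during desolvation that keeps them intact. If the batch fixed afterward is smallest and its recovery meets your needs, make the rest of your particles that way.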